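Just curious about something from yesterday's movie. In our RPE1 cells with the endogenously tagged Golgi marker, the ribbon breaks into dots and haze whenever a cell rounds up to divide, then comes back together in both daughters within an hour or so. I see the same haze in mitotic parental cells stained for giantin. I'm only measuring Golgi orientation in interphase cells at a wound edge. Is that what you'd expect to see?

Yes, that's exactly what you'd expect. The mammalian Golgi ribbon unlinks in late G2 and prophase, then breaks down into small clusters, which are your dots, and vesicles too small to resolve, which give the haze. It rebuilds in each daughter during telophase and cytokinesis, and an hour or so is normal. Seeing the same haze with giantin in the parental cells is good reassurance that the tag isn't causing it.

For your wound measurements, just leave out dividing cells and fresh daughters, whose Golgi position still reflects the division. A fixed window, say from 30 minutes before rounding until two hours after division, will do if you apply it to every condition.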